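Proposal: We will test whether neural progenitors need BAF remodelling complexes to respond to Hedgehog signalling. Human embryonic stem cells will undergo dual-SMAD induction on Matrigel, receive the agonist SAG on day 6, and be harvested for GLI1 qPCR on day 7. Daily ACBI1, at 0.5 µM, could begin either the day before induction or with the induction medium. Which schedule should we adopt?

Review: The choice concerns how far removal of a protein should precede a signal. When the two coincide, cells may respond before depletion has taken effect, and a real requirement can be missed. That is probably why ACBI1 yields neural crest when begun a day before induction, but not when begun alongside it.

For that problem to arise, however, the response under study must start soon after dosing. Yours is triggered by SAG on day 6, so either schedule gives the degrader at least six days' lead. Beginning earlier would gain you little, and could add crest cells to your progenitors.

Start ACBI1 with the induction medium, renew it daily through harvest, and compare GLI1 induction with that in matched DMSO wells.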